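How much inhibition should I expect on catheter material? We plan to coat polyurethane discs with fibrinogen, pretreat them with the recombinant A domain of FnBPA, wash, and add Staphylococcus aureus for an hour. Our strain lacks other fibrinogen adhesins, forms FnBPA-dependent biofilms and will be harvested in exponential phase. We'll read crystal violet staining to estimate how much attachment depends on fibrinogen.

Best answer: Your adhesin has two jobs, attaching cells to a surface and attaching them to each other, and your blocker may retain both. Laying down a self-associating protein can simply replace one adhesive coating with another. On your discs, the A domain could fill its sites on fibrinogen and then recruit bacteria through their FnBPA. Crystal violet can't distinguish these routes, so you would underestimate fibrinogen's contribution.

Be prepared for little or no inhibition. On skin cells, the binding domain of the related FnBPB can leave counts unchanged and cause clumping without added zinc, possibly through this kind of bridge. For your material, that is only a suspicion.

Use the ClfA binding domain as your main competitor, since it recognises the same end of fibrinogen's gamma chain. Include buffer, your FnBPA domain and a nonbinding variant, matching molar concentrations and starting at 6 µM. Image parallel discs for total bacteria and the fraction in clumps. If the FnBPA arm shows new clumps with no fall in numbers, immobilise that domain alone. A bridging domain should capture your strain but not its FnBPA-negative counterpart.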